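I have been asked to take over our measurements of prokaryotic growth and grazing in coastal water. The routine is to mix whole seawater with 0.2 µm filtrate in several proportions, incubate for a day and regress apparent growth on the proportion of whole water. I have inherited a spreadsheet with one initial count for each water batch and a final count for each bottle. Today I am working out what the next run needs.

Each final count descends from two sources, the whole water and the cells that squeezed through the filter. I should expect fresh filtrate to hold about a tenth of the original prokaryotes, so multiplying the initial count by the mixing proportion will leave my starting values too low.

For the old runs, I'll use N₀ = N[D + (1 − D)f], where N is the initial count, D the whole-water proportion and f the share passing. If the membrane was polyethersulfone, I'll take 0.12 and try 0.09-0.15. If nobody recorded it, I'll take 0.1 and try 0.01-0.23. Either central value puts a 10% bottle at about double its nominal abundance. Since the error grows with dilution, ignoring it inflates both growth and grazing.

Those defaults rest on little sampling, so next time I'll count each batch's filtrate and every mixture at time zero, then calculate ln(Nₜ/N₀)/t. D stays on the regression axis. I also want a filtrate-only bottle, because these small cells can grow and are a different mix of taxa.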